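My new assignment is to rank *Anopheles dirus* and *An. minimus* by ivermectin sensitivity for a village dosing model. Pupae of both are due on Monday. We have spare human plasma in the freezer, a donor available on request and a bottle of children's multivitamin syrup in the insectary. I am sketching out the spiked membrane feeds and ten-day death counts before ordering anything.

Spiking spare plasma is the customary shortcut, but it could skew my ranking despite normal controls. Dose for dose, plasma kills fewer *dirus* and more *minimus* than whole blood, so I can't transfer even the direction of a correction. I'll book the donor and feed fresh blood.

Leaving vitamins out for them all week would inflate the *dirus* LC50. I'll offer 5% syrup with 5% sucrose for their first 48 hours, then 10% sucrose. That avoids most of the inflation and may improve control survival, which I'll verify against sugar-only cages.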